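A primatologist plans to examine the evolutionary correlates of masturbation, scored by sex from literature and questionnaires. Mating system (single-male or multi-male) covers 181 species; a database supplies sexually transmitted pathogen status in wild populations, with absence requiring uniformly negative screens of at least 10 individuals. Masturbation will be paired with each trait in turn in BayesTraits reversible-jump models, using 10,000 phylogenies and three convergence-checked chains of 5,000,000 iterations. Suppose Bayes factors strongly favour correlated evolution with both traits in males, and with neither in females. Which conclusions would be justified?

These models were built for discrete, reliably scored traits that change repeatedly across a tree, so the first question is whether yours behave that way. One or two ancient coincidences can produce a large Bayes factor, however many trees you sample. Primate mating systems have changed repeatedly, which makes that less worrying, though you should map the transitions, particularly in the smaller pathogen dataset.

The models also take recorded absence as real. Well-studied species have more chances to yield both a masturbation report and a positive screen. Your ten-animal rule removes the weakest negatives, although it can miss rare infections. A general study-effort effect should also tend to produce an association in females, so it is an unconvincing explanation for the whole pattern.

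Could one predictor simply stand in for the other, since multi-male mating may favour transmission? It would have to track the other closely to generate strong support alone. Pathogen presence is a coarse trait that also depends on host lineage and non-sexual transmission, and single-male systems still allow outside matings, so I would expect loose overlap. Running mating system against pathogen status would check this before you claim independent effects.

You would be justified in concluding that male masturbation shows correlated evolution with both mating system and pathogen status. If the transition rates link it to multi-male mating and pathogen presence, that is consistent with postcopulatory selection and pathogen avoidance, without demonstrating either function. In females, you have no evidence for either association, which establishes neither a lack of function nor a formal sex difference, especially if their records are sparser.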